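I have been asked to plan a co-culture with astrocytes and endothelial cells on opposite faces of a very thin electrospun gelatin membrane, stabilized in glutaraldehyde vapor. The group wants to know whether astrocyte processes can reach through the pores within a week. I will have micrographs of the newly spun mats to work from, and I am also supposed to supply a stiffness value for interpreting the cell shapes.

The answer depends on the pores the cells actually meet, and my starting micrographs cannot tell me those. Humid glutaraldehyde vapor can swell bare gelatin fibers and merge them, even into a film. I could end up blaming the astrocytes for failing to cross a sealed sheet.

Thin gelatin on a thick polyvinylpyrrolidone (PVP) fiber mat holds its fiber shape and diameter for 60–120 minutes in this vapor at room temperature, while the PVP turns into a brittle film. Is the PVP drawing moisture away from the gelatin? My tentative guess is yes, though simple anchoring would fit too, and so brief a treatment might spare unsupported fibers anyway. Here is what I will do.

1. I will make bare, foil-backed and PVP-backed mats in one session. One workable backing is 175 µm of 1.3 MDa PVP, spun from 10% w/v in ethanol, with about 11 µm of gelatin spun on top.
2. I will treat equal areas in separate, matching closed jars in the hood, over 25% glutaraldehyde for 90 minutes at room temperature. Backed gelatin then lasts over a week in buffered saline, whereas 60 minutes falls short.
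3. I will mount the pieces dry, avoiding sharp bends, and immerse them. PVP has no amines for glutaraldehyde to link, so it can wash out and expose the second face.
4. I will quench in 2 M glycine for four hours, wash twice in buffered saline and soak in medium.
5. I will measure fiber diameter and pore area by scanning electron microscopy on untreated, crosslinked and washed samples.
6. I will measure stiffness wet, with the backing gone, because the dry stack is at least ten thousand times stiffer.

The co-culture goes on bare membranes if they keep their pores and survive mounting. Failing that, I will start with the PVP-backed ones.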